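It would be easy to declare pigment recovery untouched in a leaf given streptomycin. The drug blocks protein synthesis in chloroplasts, and the enzyme that clears the protective pigment zeaxanthin is made outside them. Nevertheless, clearance slows, possibly because the enzyme responds when photosystem repair stops.

Neurons offer another surprise. Block a chloride channel, and chloride inside may go up, probably because the drug also changes the voltage that drives it through other openings. In leaf and neuron alike, the thing you blocked is tied to something you meant to leave alone.

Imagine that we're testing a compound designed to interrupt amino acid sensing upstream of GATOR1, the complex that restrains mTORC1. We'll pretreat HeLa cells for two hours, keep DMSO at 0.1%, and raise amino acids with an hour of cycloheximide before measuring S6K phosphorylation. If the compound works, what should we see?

Notice that we're counting on a blockade to deliver exactly one signal. Whatever else depends on the blocked process will change as well, and may reach the readout independently. Our equivalent of the pigment enzyme, or the voltage, is the upkeep of GATOR1 itself. If that brake wears away downstream of our compound, phosphorylation could rise even though the compound works, and we would wrongly abandon it.

Cycloheximide does deplete the GATOR1 subunit NPRL2. With the 15-minute half-life of the tagged, overexpressed protein, about 6% would remain after an hour. Native NPRL2 may be more durable, and its loss hasn't been shown to cause activation, but we cannot treat this stimulus as amino acids alone. Replace it with 50 minutes of amino acid starvation and 10 minutes of add-back, with and without the compound, holding serum and glucose constant. A working compound should blunt that rise in phospho-T389 over total S6K.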